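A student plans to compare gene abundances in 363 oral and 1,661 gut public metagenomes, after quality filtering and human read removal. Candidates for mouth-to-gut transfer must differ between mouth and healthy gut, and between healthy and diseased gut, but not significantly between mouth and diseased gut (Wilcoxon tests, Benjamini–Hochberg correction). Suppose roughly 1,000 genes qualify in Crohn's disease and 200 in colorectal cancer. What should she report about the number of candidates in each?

Let's draw three boxes, for mouth, healthy gut and diseased gut, and ask how a gene gets onto the list. It needs two significant differences and one nonsignificant one. That last step is our main concern, because failing to detect a difference does not show that abundances are similar.

Suppose we shrink a disease group. We lose power against healthy gut, which removes candidates, but we also lose power against mouth, which admits them. The 1,661 gut samples are divided among groups of potentially very different sizes and study origins, so the two diseases need not face the same filter. With many thousands of genes screened, a small shift in the fraction passing can move the count by hundreds.

Now let's ask whether the test itself matters. Many genes will be zero in most samples. Wilcoxon then responds largely to how often a gene is detected, which depends on depth, and oral samples can lose much of their depth when human reads are removed. A count model responds more to the size of the nonzero values. A gene that is abundant in a few patients can therefore pass under one test and fail under another. If we only wanted strong differences, the methods might largely agree. Here we intersect three thresholds, one of which favours weak or noisy evidence, so severalfold changes are plausible. That is as large as the gap we want to interpret.

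So she should report roughly 1,000 and 200 as the numbers passing this particular Wilcoxon filter, alongside group sizes, and should not present them as numbers of transferred genes or as fivefold more transfer in Crohn's disease. Whether even the ordering holds needs testing. We would match sample sizes and depth, repeat with a method suited to sparse counts, replace nonsignificance with an explicit equivalence margin, and report the range and overlap of the lists. Demonstrating transfer would take strain matching in paired oral and stool samples.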